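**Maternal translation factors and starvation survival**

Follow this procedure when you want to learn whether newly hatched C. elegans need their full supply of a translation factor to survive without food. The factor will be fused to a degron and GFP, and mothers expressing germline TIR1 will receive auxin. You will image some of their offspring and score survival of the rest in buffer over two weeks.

1. Begin with sun-1p::TIR1. It lets maternal auxin reduce RPS-26 in hatchlings, which a gld-1p line fails to do. That difference is established only for RPS-26, so test your factor.
2. Expose mothers to 250 µM auxin for 24 hours from L4, and hatch embryos without it. These are starting conditions borrowed from RPS-26.
3. Quantify GFP per pixel in many fresh hatchlings alongside untreated controls of the same strain. The RPS-26 loss is only around a tenth, which is easily missed by eye.
4. Start the survival assay only with demonstrably depleted batches, because normal survival is otherwise uninformative.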